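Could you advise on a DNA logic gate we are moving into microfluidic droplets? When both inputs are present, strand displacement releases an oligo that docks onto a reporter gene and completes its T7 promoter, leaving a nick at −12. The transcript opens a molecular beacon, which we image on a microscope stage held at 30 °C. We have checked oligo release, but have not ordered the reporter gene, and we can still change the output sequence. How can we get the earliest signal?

Have the released oligo complete the template strand, and keep the non-template strand unbroken from docking arm to transcript end. Place the gene's template 3′ end at −12, and release at least one oligo per gene. This should transcribe almost like an intact promoter. Preserving the strand that the polymerase reads sounds safer, but the resulting non-template nick roughly doubles the wait for RNA to accumulate. That estimate comes from few constructs and may shift in droplets, so time both arrangements on your chip against intact and activator-free controls.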